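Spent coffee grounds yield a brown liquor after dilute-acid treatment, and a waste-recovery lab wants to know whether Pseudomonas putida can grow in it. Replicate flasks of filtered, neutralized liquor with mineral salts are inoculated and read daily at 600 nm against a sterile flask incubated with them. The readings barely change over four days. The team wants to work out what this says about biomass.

The brown background is exposed to cells only in the inoculated flasks. Since scattering and absorption add:

Blanked reading = cell turbidity + culture color − sterile color.

Fading can thus cancel modest growth. Wild-type and tolerant Clostridium thermocellum can even drive poplar hydrolysate readings negative, although that does not establish fading here.

Centrifuging isolates the culture's color, giving:

Cell turbidity = whole-sample OD − its own supernatant OD.

Read both against water at equal dilution and path length, from inoculation onward. An increase beyond replicate noise indicates growth. Confirm a flat result with cell counts before declaring none over those four days.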